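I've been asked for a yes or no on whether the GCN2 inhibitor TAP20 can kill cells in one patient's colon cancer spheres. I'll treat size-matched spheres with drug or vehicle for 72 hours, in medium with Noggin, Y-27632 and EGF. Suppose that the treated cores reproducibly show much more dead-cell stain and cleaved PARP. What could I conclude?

Cores can die unprompted, but the size-matched vehicle spheres account for that.

I also have a death-preventing supplement in a death assay, which misleads when protection gets read as resistance. Y-27632 can conceal three-day core killing by GCN2 inhibition in rich medium. Labs' findings vary, so a negative would need checking with and without it.

My supposed result, though, is positive. Both arms contain the supplement, and any protection would only have shrunk the difference between them. It might affect how much killing I see, but it couldn't turn this yes into a no.

I'll run the plan unchanged and, given that outcome, report that TAP20 induces core apoptosis in this culture under these conditions.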